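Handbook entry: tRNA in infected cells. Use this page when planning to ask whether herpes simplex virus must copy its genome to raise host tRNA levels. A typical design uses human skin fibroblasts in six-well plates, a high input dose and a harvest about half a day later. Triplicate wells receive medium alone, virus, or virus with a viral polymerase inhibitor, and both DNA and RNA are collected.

Viral RNA in these wells comes from incoming genomes and their copies. Inhibiting the polymerase removes the copies and leaves late promoters inactive, so expression falls along with replication. That fall probably explains why inhibitors abolish tRNA induction, which does not require replication.

1. Add wells infected with ICP4-deficient HSV-1. This is the decisive control: it fails to replicate for lack of a transcriptional regulator, yet induces nuclear-encoded tRNA at roughly wild-type strength.
2. Quantify viral genomes by qPCR in every condition, because each block needs verifying.
3. Measure total viral RNA, including in drug-treated wells, to see how much expression each block removes. Add ERCC spike-ins to 500 ng of RNA, deplete ribosomal RNA and sequence. Calculate viral reads ÷ spike-in reads × 1,000,000.
4. Score precursors separately, since mature tRNAs move much less.
5. If every block removes induction, withhold judgement, as the ICP4 mutant also has reduced expression. Adjusting the dose to match an inducing infection's viral RNA might restore the response.
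6. If induction survives any verified block, record that replication is not strictly required.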